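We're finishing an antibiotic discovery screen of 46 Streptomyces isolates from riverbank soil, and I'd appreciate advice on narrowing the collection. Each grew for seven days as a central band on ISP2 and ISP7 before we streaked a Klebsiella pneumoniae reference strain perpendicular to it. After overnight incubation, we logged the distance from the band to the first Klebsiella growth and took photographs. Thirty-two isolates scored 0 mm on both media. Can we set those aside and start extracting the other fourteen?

Please recheck those 32, starting with the ISP7 photographs. With this very combination, Klebsiella can grow against an active Streptomyces band yet be completely inhibited farther away, so your zeros may conceal candidates. The evidence is limited and the cause untested, but the pattern is easy to look for.

First, compare the full length of every streak with producer-free controls of matching medium and age. If the controls are missing or uneven, or the photographs are cropped, repeat with long, evenly swabbed streaks at 0.5 McFarland.

Next, mark where growth is normal, reduced or absent, letting replicate controls define normal. Measure each region's limits from the band's edge and calculate length as outer limit minus inner limit. Add up reduced and absent growth separately. Include your fourteen positives, whose activity may be understated.

Then flag any isolate with better Klebsiella growth nearby than farther out. Repeat it with fresh inoculum and the opposite stroke direction. A real zone should return in roughly the same place, whereas depletion follows the swab.

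Finally, add reproducible cases to your extraction list and test a dilution series of each extract. Set aside only isolates whose streaks match the controls throughout.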